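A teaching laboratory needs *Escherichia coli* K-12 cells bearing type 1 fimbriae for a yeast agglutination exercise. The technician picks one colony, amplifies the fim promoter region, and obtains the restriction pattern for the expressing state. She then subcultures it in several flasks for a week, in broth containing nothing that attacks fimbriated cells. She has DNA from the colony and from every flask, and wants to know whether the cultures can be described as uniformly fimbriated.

Each digest pattern arises from a population of promoters that recombinases flip between on and off, with no selection required. Let a be the chance of turning off per generation and b the chance of turning on. Under equal growth, the off fraction f becomes f(1 − b) + (1 − f)a in the next generation. Starting from zero, after g generations it is [a/(a + b)] × [1 − (1 − a − b)^g], or roughly ag at first.

A single founder therefore cannot guarantee a uniform culture, and additional generations allow more switched cells to appear. The formula cannot certify purity either, because rates depend on conditions and the two states may grow unequally.

She should amplify the region from each flask, digest it with an enzyme that cuts off-center within the invertible segment, and run it beside uncut product and the colony's digest. Both patterns together, after complete digestion, indicate a mixture. She should then type serial samples and use the earliest harvest that supplies enough cells. A mixture may still agglutinate yeast well enough for the class, but should be labeled as mixed.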